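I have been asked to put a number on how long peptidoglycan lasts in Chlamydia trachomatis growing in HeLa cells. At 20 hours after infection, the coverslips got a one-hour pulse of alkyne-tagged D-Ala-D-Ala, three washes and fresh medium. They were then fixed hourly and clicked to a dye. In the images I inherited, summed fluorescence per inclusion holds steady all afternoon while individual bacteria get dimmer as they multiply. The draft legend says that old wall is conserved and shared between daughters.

Before I accept that legend, I need to know whether labeling stopped at the wash. Probe retained inside the cells could keep replacing whatever is degraded. With incorporation I and turnover constant k, total label settles near I/k, so a wall lasting minutes could give these same images. Neither growth correction nor excess unlabeled D-Ala-D-Ala reliably fixes that.

I need to stop incorporation. First I will confirm that 125 µM MP265, a reversible MreB inhibitor, prevents labeling when added with the probe. Then I will chase with MP265, vehicle or unlabeled dipeptide, fixing at 0, 5, 15, 30, 45 and 60 minutes, then hourly.

In spare wells, I will remove MP265 after an hour and fix after 30 and 60 minutes in probe-free medium. Returning fluorescence would reveal a reservoir, whether stored or recycled.

Fitting background-subtracted totals from blocked inclusions to L(t) = A·exp(−kt) + C gives a half-life of ln(2)/k, which applies during synthesis arrest. I will check viability, counterstain for bacterial loss and repeat with 75 µM A22. The legend stands only if label survives the block.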